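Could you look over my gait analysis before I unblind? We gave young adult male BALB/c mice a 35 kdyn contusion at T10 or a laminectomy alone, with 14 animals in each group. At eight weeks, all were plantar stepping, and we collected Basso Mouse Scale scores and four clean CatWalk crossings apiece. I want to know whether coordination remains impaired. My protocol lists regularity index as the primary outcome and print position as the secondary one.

Go ahead with your protocol. These two measures can miss a mild contusion when uninjured animals already score poorly, as happens in A/J mice, whose regularity index can sit near 50% without any lesion. Yours are BALB/c mice. They normally step regularly enough for an injury to show, and both of your outcomes suit that strain.

1. Average the four crossings for each mouse, so that the animal is the unit of analysis.
2. Compare regularity index between injured mice and your laminectomy controls with a two-sided test. Report the difference and its 95% confidence interval.
3. Do the same for print position. A deficit would usually appear as lower regularity and a greater distance between hindpaw and forepaw prints.
4. Repeat the comparisons with walking speed as a covariate, since pace affects gait.
5. Read the results alongside the Basso scores to see whether the walkway and the open field agree.

If regularity is lower in the injured group after accounting for speed, you can report a lasting coordination deficit in the usual way.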